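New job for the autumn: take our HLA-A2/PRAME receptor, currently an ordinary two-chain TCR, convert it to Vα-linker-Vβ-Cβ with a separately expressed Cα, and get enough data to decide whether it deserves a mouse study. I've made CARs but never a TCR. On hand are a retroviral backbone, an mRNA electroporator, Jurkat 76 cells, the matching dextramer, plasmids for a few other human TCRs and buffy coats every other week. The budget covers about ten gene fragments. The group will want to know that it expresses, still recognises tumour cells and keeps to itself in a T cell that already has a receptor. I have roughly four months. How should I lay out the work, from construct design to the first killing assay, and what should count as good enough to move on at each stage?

I'd screen by mRNA and make virus only for the best two. These gates are working targets.

1. Weeks 1 to 3: Order the two-chain parent as separate chains, Cα with its own signal peptide, a tagged unrelated α and four single chains, crossing two glycine-serine linker lengths (about 15 and 20 residues) with or without a stabilising Vα-linker disulfide. Use mouse constant domains with the extra interchain disulfide, since human ones often express poorly here, but keep the test α chains human. Reserve the remaining fragments for redesign.
2. Weeks 4 to 6: Electroporate Jurkat 76 with 5 to 10 µg per chain and stain next day. Advance constructs reaching half the parent's CD3 and dextramer intensity. These cells lack CD8, so if the parent binds poorly, use donor cells.
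3. Weeks 7 to 8: Add your other α chains, with and without Cα and a competing β from another Vβ family. A lone α overstates mispairing, so favour low single-chain Vβ staining with α plus β, and little dextramer loss once Cα is included. Also make a CDR3α point mutant that expresses but loses binding. If the parental α restores binding, it is replacing your Vα, which risks new specificities.
4. Weeks 9 to 13: Transduce three donors, preferably HLA-A2-negative, linking Cα by 2A. Look for 30% dextramer-positive CD8 cells, peptide sensitivity within threefold of the parent and near-background staining without Cα. Repeat the mutant test here, since cell lines can miss replacement.
5. Weeks 14 to 16: Run overnight killing at 10:1 to 1:1, matching receptor-positive numbers.

Go to mice if killing of two A2-positive, PRAME-positive lines approaches the parent's while lines lacking either are spared. If every variant fails, use the disulfide-stabilised parent with endogenous TCR knockout.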